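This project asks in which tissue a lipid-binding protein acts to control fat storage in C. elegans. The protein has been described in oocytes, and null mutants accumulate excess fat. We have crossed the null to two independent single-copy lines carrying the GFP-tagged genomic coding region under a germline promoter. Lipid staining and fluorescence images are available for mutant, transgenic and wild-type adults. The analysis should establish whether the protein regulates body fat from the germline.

Rescue will support a germline site of action only after we have established where the transgene is expressed. Simply comparing fat levels would assume that the promoter sets the whole pattern. The retained introns may drive expression in the intestine, a major fat store, where the protein could rescue directly.

Construct review. We will inventory all native sequence and scan both intron strands for sites of tissue-defining factors, particularly intestinal GATA factors. Counts will be compared with the chance expectation of about 2Lp, with L the total intron length and p the match probability per position given base composition. Matches will make the intestine a predicted candidate. Their function is unproven and the frequency of such expression is unknown, so imaging will proceed regardless.

Expression measurement. Whole, unstained animals will be imaged at ordinary and long exposures. Because gut granules autofluoresce, we will subtract the mean intestinal intensity of identically imaged, age-matched untagged animals. Both wild-type and null controls will be included in case the mutation alters background. A remainder beyond control variation, specific to the GFP channel and seen in both lines, will count as probably real.

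Source of any excess. Detection of transgene RNA in the intestine will distinguish local expression from protein import. We will then compare a version with mutated sites or synthetic introns at the same locus. Persistent signal will direct attention to the promoter, untranslated regions and insertion site.

Deciding test. If gut expression is found, we will repeat the fat measurement with a version verified to lack it, preferably cDNA with synthetic introns and comparable oocyte expression. Continued rescue will support germline action. Lost rescue will suggest that intestinal expression contributed to the original result.

Scope. Any statement that the native gene is expressed in the intestine will require examining the endogenous product.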